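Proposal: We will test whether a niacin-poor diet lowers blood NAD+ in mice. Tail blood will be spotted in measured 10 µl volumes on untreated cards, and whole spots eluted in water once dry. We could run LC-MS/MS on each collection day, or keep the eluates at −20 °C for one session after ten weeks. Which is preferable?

Review: Haematocrit effects on spot spreading needn't trouble us, since a measured volume is eluted whole. My concern is the second option, which leaves a crude biological mixture waiting with nothing to stop its chemistry. Such mixtures keep changing, using up some components and accumulating others. Neutrophils in cattle blood, for instance, start dying within hours despite refrigeration.

Here the mixture is blood enzymes and metabolites, and NAD+ may be among the things that accumulate. In human samples it falls on the card but can rise about 1.5- to 2.7-fold over ten weeks in frozen water eluates, probably because enzymes survive drying. I suspect the same in mice, which could make depleted animals look replete.

Please choose same-day analysis, because a high reading from a stored water eluate could not exclude deficiency. If batching becomes necessary, add two volumes of acetonitrile before freezing, which prevents the rise in human extracts. First split extracts from mice on both diets, measure one portion immediately, and require the other to read 85–115% of it after ten weeks.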